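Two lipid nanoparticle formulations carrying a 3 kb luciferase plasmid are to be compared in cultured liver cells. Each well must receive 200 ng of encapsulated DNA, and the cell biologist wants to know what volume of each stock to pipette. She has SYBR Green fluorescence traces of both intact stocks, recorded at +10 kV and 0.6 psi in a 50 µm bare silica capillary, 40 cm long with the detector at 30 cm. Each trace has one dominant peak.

The required volume is 200 ng / (T − F), where T and F are total and free DNA in ng/µL. The dose therefore depends on measuring F separately.

Consider what produced her traces. Dye stains free plasmid and apparently enters intact particles too. At pH 8, the two have similar mobilities, and under positive voltage with pressure they arrive together, although free mRNA would resolve. Her dominant peak is thus a sum. Calling it all particles sets F to zero and underdoses the wells wherever free DNA is present.

She needs new runs with electroosmotic flow suppressed and polarity reversed, which puts free DNA well in front. This order is empirical and does not follow from charge alone.

1. Rinse for one minute with dynamic neutral coating solution, omitting NaOH. Fill with 25 mM Tris, pH 8.0, containing 1:10,000 SYBR Green.
2. Add 10% by volume of 1:100 dye to intact stock, and inject for 10 seconds at 1 psi.
3. Run at **−10 kV with 0.6 psi forward**, exciting at 488 nm and reading at 520 nm. Free DNA should appear around 2–3 minutes, and particles around 4–7.5.
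4. Confirm that plasmid spikes raise the early peak proportionally.
5. Treat separate aliquots with 10–50% propanol for ten minutes at room temperature, then stain and run. Use a level where release into the early peak plateaus.

Because packaging dims DNA fluorescence, the early peak's share of the area exaggerates the free fraction. Obtain F from intact aliquots and T from disrupted ones, each against matrix-matched plasmid standards and corrected for dilution. Percent free is 100 × F/T, and 200/(T − F) gives microlitres per well.

Recovery, linearity and detection limits remain unvalidated, so check them with known additions before dosing. F may also include DNA–lipid complexes outside the particles.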